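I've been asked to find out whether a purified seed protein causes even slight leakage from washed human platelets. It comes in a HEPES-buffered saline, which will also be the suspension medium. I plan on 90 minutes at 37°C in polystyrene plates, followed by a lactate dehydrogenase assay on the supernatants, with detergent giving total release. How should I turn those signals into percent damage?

I'll have to subtract something, and the obvious blank differs from my sample in its whole protein content. If a blank suffers losses that the sample is spared, subtraction eats into the real effect. I remember this from light-activated antibacterial coatings: bare plastic removes bacteria, probably by adhesion, while coated plastic barely does so in darkness, and the bare control makes killing look too small.

My saline wells could be that bare plastic. Washed red cells can lyse in protein-free PBS, and added protein can protect them, probably by coating surfaces and membranes, so matching buffer doesn't prove a protein harmless. For platelets this is only my suspicion, but it would make me miss slight leakage.

I'll run equimolar bovine serum albumin (BSA) in the same saline, alongside saline alone and a time-zero sample. Saline reading above BSA would show that the gap exists. I'll calculate damage as 100 × (test − BSA) / (detergent − BSA). Any small excess will need a dose response and a second inert protein, since mine might merely protect less well.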